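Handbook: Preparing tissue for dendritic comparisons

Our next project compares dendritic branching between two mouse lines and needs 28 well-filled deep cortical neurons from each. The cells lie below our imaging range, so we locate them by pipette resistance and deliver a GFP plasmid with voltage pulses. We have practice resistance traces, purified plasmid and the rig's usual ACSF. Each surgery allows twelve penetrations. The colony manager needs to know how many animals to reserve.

1. Dilute the plasmid in internal solution, because ACSF can give convincing contacts yet label nothing, making any animal estimate meaningless. Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add 50–300 ng/µl plasmid and dye to reveal clogs, then filter.
2. Stop advancing at an 8–10% resistance rise, since pushing further is unnecessary. Release pressure without suction.
3. Record for 1–2 minutes. Test silent contacts with 2–5 ms, 10–200 nA pulses and abandon those that never spike, because they may not be neurons.
4. Start near −12 V, using 0.5–2 ms pulses at 50 Hz for one second. High voltages can label neighbours.
5. Divide cells needed by (penetrations per mouse × yield × usable fraction). Assuming one label per six penetrations and 70% usable, 28 ÷ (12 × 1/6 × 0.7) gives twenty mice per line, plus pilots.
6. Perfuse two or three pilots after 4–7 days and update both rates, because the evidence comes from one laboratory.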